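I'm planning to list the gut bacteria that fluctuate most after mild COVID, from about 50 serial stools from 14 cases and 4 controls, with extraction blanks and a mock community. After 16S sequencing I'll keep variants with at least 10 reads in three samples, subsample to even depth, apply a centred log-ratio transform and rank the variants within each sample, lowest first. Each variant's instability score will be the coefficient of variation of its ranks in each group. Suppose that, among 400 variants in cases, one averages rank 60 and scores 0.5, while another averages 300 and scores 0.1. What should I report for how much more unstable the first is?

Let's unpack the two scores before dividing them. The coefficient of variation is the standard deviation over the mean. For the first variant, we have 0.5 times 60, a standard deviation of 30 ranks. For the second, we have 0.1 times 300, also 30 ranks. The whole fivefold difference comes from the denominator.

Could dividing by the mean still be fair? It can be for quantities with a meaningful zero, but rank depends on which end we count from. If we number the 400 variants highest first, the means become 341 and 101, and the scores become about 0.09 and 0.30. Now the second looks more than three times as unstable, with identical data. The centred log-ratio transform doesn't help, because it preserves the order within each sample.

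We should also ask whether 30 ranks means the same thing in both places. Near rank 60, a variant probably has few or no reads in many stools, so sampling noise and the number of tied zeros could account for much of its movement. Near rank 300, movement is more likely to reflect measurable abundance changes. Equal rank spread therefore doesn't establish equal biological fluctuation.

So we should report that both variants have a rank standard deviation of 30, and that these scores give no evidence that the first is more unstable. As planned, the list would largely pick out rare variants. We should instead measure within-person variation over time in centred log-ratio values, allow for counting noise, and compare variants of similar abundance and prevalence, using the controls as a tentative baseline.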